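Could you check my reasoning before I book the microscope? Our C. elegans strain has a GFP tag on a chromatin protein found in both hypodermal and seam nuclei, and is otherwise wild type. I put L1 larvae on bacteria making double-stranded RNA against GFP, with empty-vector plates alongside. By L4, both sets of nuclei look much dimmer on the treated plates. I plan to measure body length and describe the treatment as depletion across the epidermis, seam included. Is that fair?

Yes, that reading fits your experiment. Assuming that both tissues are silenced becomes risky when the RNA comes from a transgene expressed in just one. An intron-spaced hairpin under the hypodermal promoter dpy-7syn1, for example, can leave the seam bright even with systemic RNAi intact. Evidence for that sparing is thin and results on spread vary between labs, so such a line needs its own reporter check.

Your worms ate the RNA. It reaches the body through the gut, with no promoter confining it to one epidermal tissue, and you already see dimming in both. Go ahead as planned.

1. Pick stage-matched L4s from treated and empty-vector plates.
2. Choose an unsaturated exposure for each tissue on the controls, and keep it for the treated worms.
3. Measure background-subtracted nuclear GFP in each tissue, since depletion may be unequal.
4. Compare body lengths across independent plates.

Report the result as a feeding knockdown that includes hypodermis and seam, bearing in mind that other tissues were exposed too.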